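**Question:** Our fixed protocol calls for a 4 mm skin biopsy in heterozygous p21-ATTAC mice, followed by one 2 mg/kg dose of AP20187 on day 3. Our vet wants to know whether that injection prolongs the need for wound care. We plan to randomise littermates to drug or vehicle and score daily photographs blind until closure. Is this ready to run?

**Best answer:** This resembles designs where a tool reaches only part of a population, and the remainder misleads you. Small tracer injections, for instance, miss early-born cortical neurons, which then get classified by default.

With this line, a single dose can slow healing in homozygotes but not heterozygotes, probably because one copy kills poorly. Day 3 can also be too late, as p21 appears within hours. Reports are mixed, so anyone asking what these cells do should dose homozygotes at wounding and check depletion.

That error, however, requires reading "no delay" as "the cells don't matter". Your vet is asking only what this regimen does to these mice. If cells survive and wounds close on time, that is the correct answer. Keep your genotype and schedule, and run it as written.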